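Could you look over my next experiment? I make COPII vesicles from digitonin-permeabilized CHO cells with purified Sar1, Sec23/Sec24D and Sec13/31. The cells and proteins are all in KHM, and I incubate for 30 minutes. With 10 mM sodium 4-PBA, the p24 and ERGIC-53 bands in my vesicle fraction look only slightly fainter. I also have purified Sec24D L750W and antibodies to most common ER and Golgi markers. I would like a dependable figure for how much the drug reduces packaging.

Those bands reflect cargo capture by Sec24 and the number of vesicles formed. Capture at the B site depends on clustered arginines that bind carboxylates, including those of export signals, 4-PBA and acetate. KHM supplies roughly ten times more acetate than your weakly binding drug, so it could both depress the control and hide inhibition. Changing the anion comes first.

1. Prepare a tenfold stock of 200 mM HEPES pH 7.2, 1.1 M KCl and 20 mM MgCl2, and use it at 1×. You need no sorbitol.
2. Permeabilize in KHM if you like, but wash and resuspend the cells in chloride buffer. Exchange the coat proteins into chloride, and equalize sodium across doses with NaCl.
3. Per 100 µL, mix cells containing 25 µg protein, 0.2 mM GTP, 1 mM ATP, an ATP-regenerating system, 2 µg Sar1, 2 µg Sec23/24D and 4 µg Sec13/31. Titrate 4-PBA around 10 mM.
4. Incubate at 37°C for just 10 minutes to limit contamination from post-ER membranes.
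5. Include L750W to define complete blockade.
6. Correct for yield, which falls when the site is blocked. Divide each cargo's treated/control ratio by the mean ratio for syntaxin 5, membrin, Erv46 and Rer1, after confirming that these four move together. Sec22b suits only Sec24A/B.
7. Check membrane integrity with ribophorin I and a reaction without coat. Avoid calnexin, BiP, GRP94 and ERp57 for this purpose, because blockade raises their corrected packaging severalfold.

Expect 10 mM drug to roughly halve p24 and ERGIC-53 packaging, and the mutant to leave a fifth to a quarter of corrected p24 packaging, though your system may differ.

Neither acetate's affinity nor the size of its effect on budding is established. To see how much it mattered in your first attempt, run acetate and chloride side by side at equal ionic strength, each with and without drug.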